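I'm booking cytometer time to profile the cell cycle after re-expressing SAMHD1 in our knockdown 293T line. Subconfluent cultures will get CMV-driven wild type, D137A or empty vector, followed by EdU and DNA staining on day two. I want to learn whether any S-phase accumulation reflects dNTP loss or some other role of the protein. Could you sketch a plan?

Ordinarily one would read a shift shared by wild type and D137A as independent of dNTP loss, but that assumes the mutant spares the pool. When overexpressed in proliferating 293T knockdown cells, it causes part of the wild-type drop, despite accounts of its inactivity in vitro. Use the catalytic mutant D207N for that job.

Set up your three conditions plus D207N in three independent transfections. At 48 hours, stain one set of wells and harvest a matching set, without EdU, for dATP and SAMHD1 immunoblotting. Do include that measurement, because what D137A does has varied from one lab to another.

First confirm that wild type depletes dATP and that D207N is indistinguishable from vector. Only then look at D137A. Lower dATP means it belongs among your depleting conditions. Vector-level dATP with wild-type expression means you need not expect depletion in your setup.

A cell-cycle shift with D137A could be either a cause or a consequence of smaller pools. Book time for four conditions, and test hydrolase dependence with the D207N profile.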